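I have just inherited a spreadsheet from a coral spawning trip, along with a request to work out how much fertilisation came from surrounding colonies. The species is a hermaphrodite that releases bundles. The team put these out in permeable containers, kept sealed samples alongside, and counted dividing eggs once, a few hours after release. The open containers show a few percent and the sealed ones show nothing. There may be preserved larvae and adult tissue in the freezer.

These counts arise from eggs enclosed with their own parent's sperm, whether or not any other sperm arrives. If this species can self, that could explain every embryo. The blank controls don't reassure me, since selfing may start hours late. That delay is thinly documented, so I'll request three- and six-hour counts next trip.

I need those freezer samples. I'll genotype mothers and larvae, identify outcrossed larvae by non-maternal alleles beyond genotyping error, and multiply their fraction by total fertilisation. Otherwise, I can report only an upper bound that might be entirely selfing.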